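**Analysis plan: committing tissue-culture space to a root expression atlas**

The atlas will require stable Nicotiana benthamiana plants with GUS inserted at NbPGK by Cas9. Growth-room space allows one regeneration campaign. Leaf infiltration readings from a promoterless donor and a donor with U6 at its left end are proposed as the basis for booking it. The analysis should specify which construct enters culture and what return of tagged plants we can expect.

The usual approach is to compare one promoter-bearing donor with a plain one and regenerate from the plain donor if they tie. That mistakes a failed placement for a failed promoter. In infiltrated leaves at NbPGK, left-end U6 gives no detectable gain, while right-end U6 raises reporter signal about fourfold. The mistake could cost the campaign, since a promoterless donor with ordinary Cas9 can yield no stable lines, although that rests on small counts.

1. **Constructs.** We will compare three donors: promoterless, forward U6 at the left end and reverse U6 at the right end. Each will have 1-kb arms, in-frame, intron-containing GUS, two flanking guide sites for release and synonymous changes at guide sites within the arms. All will go into the same Cas9 and guide vector.
2. **Delivery.** Agrobacterium will be resuspended to OD600 0.8 in 10 mM MgCl2, 10 mM MES and 150 µM acetosyringone, pH 5.6, held for 3 hours at room temperature, and infiltrated into four- to six-week-old plants.
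3. **Measurement.** At two days, three leaves per plant will be pooled and assayed for GUS. There will be three independent experiments.
4. **Selection.** Within each experiment, mean activity for each U6 donor will be divided by the promoterless mean. The placement with the higher average ratio will advance. We expect the right end, which also gives stable knock-ins in this species.
5. **Production.** For the best yield, integration-defective piggyBac (R372A/K375A/D450N) will be fused to the C-terminus of the Cas9 variant vCas9. The reverse-U6 donor will be flanked with piggyBac terminal repeats so that the fusion tethers it. This combination gives roughly one knock-in per ten regenerated plants.
6. **Acceptance.** A plant will count as tagged once both junctions have been sequenced.

We will book space for about eighty regenerated plants using the tethered right-end donor and the vCas9 fusion, and plan the atlas around roughly eight knock-ins.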